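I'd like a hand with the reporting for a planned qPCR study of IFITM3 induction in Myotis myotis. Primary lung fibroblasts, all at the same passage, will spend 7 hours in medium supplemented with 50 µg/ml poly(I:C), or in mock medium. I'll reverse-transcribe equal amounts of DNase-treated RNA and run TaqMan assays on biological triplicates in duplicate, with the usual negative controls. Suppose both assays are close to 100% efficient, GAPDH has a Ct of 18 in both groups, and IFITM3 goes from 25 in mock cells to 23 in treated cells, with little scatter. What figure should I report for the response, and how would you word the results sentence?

The TaqMan signal reflects the amount of template matching the primers and probe. Without induction, IFITM3 would stay near Ct 25. Unequal input could shift it, but GAPDH is unchanged with equal RNA. Genomic DNA would have to supply three-quarters of the treated signal to mimic the change, which DNase treatment and clean no-RT controls would exclude. Closely related bat IFITM transcripts could contribute, but only if the oligonucleotides match them, which a routine sequence check addresses.

Poly(I:C) added to the medium reaches cytosolic sensors less efficiently than transfected material, so another delivery method might induce more. However, 50 µg/ml is a substantial dose for endosomal uptake, and the quantity being reported is the response to this treatment at 7 hours. A larger possible response does not make that measurement an underestimate.

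The ΔCt falls from 7 to 5, giving a ΔΔCt of −2 and a fourfold increase. A suitable sentence is: “In primary Myotis myotis lung fibroblasts, addition of poly(I:C) to the medium (50 µg/ml, 7 h) increased IFITM3 mRNA approximately fourfold relative to mock-treated cells (normalised to GAPDH; ΔΔCt = −2.0; n = 3 biological replicates).” The confidence interval should be calculated on the ΔCt scale and then converted to fold change.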